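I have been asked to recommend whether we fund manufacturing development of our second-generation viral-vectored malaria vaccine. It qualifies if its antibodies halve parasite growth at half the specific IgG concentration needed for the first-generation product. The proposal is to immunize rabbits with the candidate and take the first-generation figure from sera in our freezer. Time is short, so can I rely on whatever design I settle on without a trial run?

Rabbit cohorts given one such vaccine can differ two- to threefold in potency, even with old sera retested. That alone could pass or fail our candidate. I need both vaccines in one batch of randomized rabbits, with the samples assayed together.

That design needs no pilot, because both groups share the study whatever causes the shift. I can't rely on two- to threefold as a ceiling, since the evidence is sparse. Comparing frozen with fresh first-generation sera will test for a shift here. I'll base the funding recommendation solely on the concurrent potency ratio and its confidence interval.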